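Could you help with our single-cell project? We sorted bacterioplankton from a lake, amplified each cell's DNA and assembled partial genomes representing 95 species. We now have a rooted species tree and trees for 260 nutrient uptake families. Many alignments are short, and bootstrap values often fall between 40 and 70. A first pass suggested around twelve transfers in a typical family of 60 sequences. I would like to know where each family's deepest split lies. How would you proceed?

Twelve transfers among 60 sequences is 0.2 per leaf, and your trees are uncertain too. Both undermine rooting by parsimony reconciliation, and heavier transfer pulls its roots out toward individual sequences.

Make minimal ancestor deviation (MAD) your main method, as it largely withstands both. For each possible root, evaluate 2d(a,i)/d(i,j) − 1 for all sequences i and j, taking a as their shared ancestor and d as summed branch length. The lowest root mean square wins.

Next, recount transfers by reconciling these rooted trees with your species tree. Given your support values, reserve parsimony rooting for families at or below roughly 0.05 per leaf. There, change loss/duplication/transfer costs from 1/2/3 to 1/2/5. Dearer transfers improve rooting even in mobile families, but will not make parsimony competitive for your typical one.

For well-sampled, widespread families, compare the leaf ratio of smaller to larger root clades with the species tree's. Similarity is indirectly reassuring if exchange across the deepest split is rare. Be cautious wherever substitution rates vary sharply, because MAD relies on approximately clocklike branches.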